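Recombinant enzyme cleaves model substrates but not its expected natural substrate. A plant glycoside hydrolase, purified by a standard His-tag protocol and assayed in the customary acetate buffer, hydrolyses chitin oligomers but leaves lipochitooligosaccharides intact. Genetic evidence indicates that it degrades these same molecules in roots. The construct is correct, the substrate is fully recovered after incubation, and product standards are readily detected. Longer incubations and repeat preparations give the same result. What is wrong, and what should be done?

The best bet is a false negative from the purification and assay conditions. A chitinase extracted at pH 8 and assayed at pH 5 can cleave chitin oligomers yet appear inactive on lipochitooligosaccharides (LCOs). Assay pH or instability near the isoelectric point (pI) may be responsible, so change extraction, handling and assay together.

Extract cold, well away from the tagged protein's pI (pH 7.5 for a pI near 9). Immediately mix the eluate with an equal volume of glycerol and adjust to pH 7.0. Assay fresh in 25 mM potassium phosphate, pH 7.0, diluting the imidazole strongly rather than dialysing, alongside an empty-vector preparation.

These conditions won't suit every enzyme. If they fail, check these in order:

- The buffer may still be unsuitable. Screen pH 4.5 to 8 using overlapping acetate, MES and HEPES buffers, assaying both substrates with more enzyme and controlling for imidazole carryover.
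- The LCO may be aggregated, or normally presented by a membrane or binding protein. Try 1 to 5 µM, with and without mild detergent or liposomes.
- A cofactor or partner may be missing. Test 1 mM calcium or magnesium, then add root exudate or apoplastic fluid from the mutant. Activity only in the mixture indicates a helper, and loss on boiling the fluid suggests a protein.
- The recombinant protein may lack proper folding or processing. Remove the tag or express it in Nicotiana benthamiana or Pichia. A catalytic mutant purified alongside will confirm that the oligomer activity is its own.
- The LCO may be the wrong variant. Use material from the natural symbiont, since length and decorations affect cleavage.

If it stays negative, incubate the same LCO with wild-type roots, mutant roots, and mutant roots plus enzyme. Rescue shows that the protein is competent and the assay is incomplete. If even plant-made enzyme fails to rescue, consider an indirect role, such as activating another hydrolase.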